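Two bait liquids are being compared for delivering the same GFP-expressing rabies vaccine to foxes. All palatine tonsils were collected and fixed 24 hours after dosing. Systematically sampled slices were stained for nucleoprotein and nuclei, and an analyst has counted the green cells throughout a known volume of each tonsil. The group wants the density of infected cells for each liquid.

Divide the green-cell count by the surveyed volume for each fox, and compare the liquids as planned. The justification follows from how a cell enters that count.

Suppose a volume V contains I infected cells, identified by their nucleoprotein, and a fraction f of them has no visible GFP. With autofluorescence excluded, the green count is G = I(1 − f). The density we want is therefore I/V = G/[V(1 − f)].

The factor 1 − f matters from day 2 onward in fox tonsils. By then nucleoprotein has accumulated, and some strongly stained cells lack fluorescence, probably because soluble GFP is lost faster. A series extending into those days must be counted by nucleoprotein.

Here every tonsil was fixed at 24 hours, when the markers coincide. Thus f is approximately zero in both groups, and the expression reduces to G/V. That early agreement rests on limited observations, and a glance at the existing nucleoprotein channel can confirm it. No recount is called for. Keep regions without foci in V, and treat each animal as one replicate.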